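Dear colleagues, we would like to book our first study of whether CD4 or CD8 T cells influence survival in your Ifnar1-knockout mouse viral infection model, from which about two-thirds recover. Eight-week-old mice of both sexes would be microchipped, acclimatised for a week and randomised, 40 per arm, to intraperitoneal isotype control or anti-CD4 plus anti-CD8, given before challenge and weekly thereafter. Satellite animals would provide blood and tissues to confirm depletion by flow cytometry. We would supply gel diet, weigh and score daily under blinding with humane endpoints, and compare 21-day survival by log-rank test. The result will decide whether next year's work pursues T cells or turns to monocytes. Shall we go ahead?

Thank you for the outline. Because the result will direct next year's work, it matters whether unchanged survival could safely be read as T cells being unimportant.

Antibody depletion does not generally require type I interferon signalling, so it should work in these mice, and your satellite tissues would reveal incomplete removal. Recovery of about two-thirds leaves room for survival to move in either direction. As a rough estimate, 40 per arm would detect a shift of 30 percentage points, which is reasonable for a first study. Gel diet and blinded endpoints apply equally across arms and should not bias the comparison.

The difficulty is removing both subsets together. That is easy to interpret where T cells act in one direction, as in an infection they simply help to clear. In Ifnar1 knockouts, poor early control can spread antigen widely through tissues, so T cells may cause lethal damage as well as provide protection. For example, CD4 cells might support the antibody response needed for recovery while CD8 cells injure infected organs. Removing both could exchange deaths from immune damage for deaths from uncontrolled virus, leaving survival close to the isotype arm.

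Flow cytometry would then confirm excellent depletion, the log-rank test would show little, and you might turn to monocytes even though both subsets influence survival. Even a clear difference would not tell you which subset was responsible.

I would book the study with one change: add anti-CD4-only and anti-CD8-only arms alongside the isotype and combined arms, keeping the group size, and base the decision on all four. This doubles the main cohort, but it answers the question you are asking. I cannot say that opposing effects will occur with this virus, but they are plausible, and I am confident that two arms could not distinguish them from no effect.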